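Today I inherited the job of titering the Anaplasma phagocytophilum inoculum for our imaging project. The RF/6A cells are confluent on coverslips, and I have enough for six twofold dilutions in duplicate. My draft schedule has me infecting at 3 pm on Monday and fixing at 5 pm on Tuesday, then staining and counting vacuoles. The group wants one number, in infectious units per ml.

My first instinct is to leave the washed coverslips alone for those 26 h. But bacteria begin exiting at around 18 h, erasing primary vacuoles and founding secondary ones, so I could undercount about fourfold. Multiplying by four would only be guessing.

Instead, I will come in at 7 am on Tuesday, hour 16, and give every well chloramphenicol at 105 µM until fixation. Halting bacterial protein synthesis stops the exit and preserves one round of infection. I can then keep my 5 pm fixation and score each vacuole as one infectious unit.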